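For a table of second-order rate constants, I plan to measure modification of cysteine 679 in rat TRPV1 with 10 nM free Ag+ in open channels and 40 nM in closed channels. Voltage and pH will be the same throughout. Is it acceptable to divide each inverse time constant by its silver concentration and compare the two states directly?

Yes. That division assumes that rate is proportional to concentration, and for your probe it is.

The case to watch at this cysteine is millimolar MTSEA in closed channels, where a pH rise that leaves a tenth or less of the charged reagent still leaves about half the rate. There you would want a dilution at unchanged pH before quoting a second-order constant. You are using Ag+, whose modification rate at position 679 scales with concentration up to 50 nM in both open and closed channels. Both of your concentrations lie within that range.

Correct the currents for rundown, measure the inhibition that persists after washout, and fit each time course to obtain τ in seconds. Then calculate k = 1/(τ × [Ag+]), using free silver in molar units, which means 1 × 10⁻⁸ M for the open state and 4 × 10⁻⁸ M for the closed state. Report both constants in M⁻¹ s⁻¹ and compare them directly, as you planned.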